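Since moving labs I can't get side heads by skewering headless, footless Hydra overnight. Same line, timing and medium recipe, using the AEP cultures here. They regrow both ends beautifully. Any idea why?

My best bet is the strain, if your old lab used Basel or 105. Both form side heads after skewering, whereas AEP can give essentially none. Its wounds still switch on Wnt genes, but no head follows, possibly because its body column is more inhibitory. Normal regrowth of both ends fits this.

I would check these in order:

- Stocks may vary, so skewer your AEP beside Basel or 105 for 12 hours, with heads and feet removed, and count ectopic tentacles on day four. If only AEP fails, switch strains.
- The wound may be closing early, and a side head is likelier with a persistent wound. Pierce both walls at mid-column, and keep the dish still. Score only animals that are still skewered in the morning.
- The room may be warmer or cooler, changing how far healing and regeneration get overnight. Measure the medium temperature, match your old one, and skewer straight after cutting.
- Separately maintained stocks can differ in size and feeding history. Use large, budless animals starved for 24 hours.

If Basel or 105 fails too, look for an open hole when you remove the skewer. If there is none, compare your current skewer with a thicker one, and overnight with 24 hours, using about 20 animals per group. Follow them for a week.

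If the holes are convincing but heads still don't form, or your old animals were also AEP, get animals and medium from your old lab and test both stocks in both media. That also catches differences in the water behind an identical recipe.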